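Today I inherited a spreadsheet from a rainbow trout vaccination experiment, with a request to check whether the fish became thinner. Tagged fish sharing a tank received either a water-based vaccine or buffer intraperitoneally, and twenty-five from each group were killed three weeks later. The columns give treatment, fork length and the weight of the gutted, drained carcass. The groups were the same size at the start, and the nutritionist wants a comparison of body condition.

Ordinarily I would compare condition factors, whose weakness is that any extra weight looks like good condition. After an aqueous vaccine, trout can accumulate abdominal fluid even when their adhesion scores are low, so a swollen fish weighed whole may seem well fed. These fish were weighed after gutting and draining. Any free fluid had left the cavity before they reached the balance, so I can go ahead with the ordinary calculation.

For each fish I will compute K = 100 × carcass weight (g) / fork length (cm)³. I will plot weight against length to catch typing errors and confirm that the groups cover similar lengths. If the K values are reasonably symmetric, I will use Welch's t-test and report the difference in means with its 95% confidence interval.

I will label the result as gutted condition factor, since it runs lower than values based on whole fish. A lower value in the vaccinated group would mean lighter carcasses for their length at three weeks, which is what the nutritionist wants to know.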